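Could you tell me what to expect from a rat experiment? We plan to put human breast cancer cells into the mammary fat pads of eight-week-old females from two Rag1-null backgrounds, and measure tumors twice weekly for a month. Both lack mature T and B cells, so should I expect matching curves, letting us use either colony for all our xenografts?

They may match, but you would be judging whole animals from one location. A graft meets its host through the surrounding tissue, so a host difference can matter in one place and leave no trace in another. Matching fat pad curves could make your colonies seem more alike than they are.

For rats this is only a suspicion, based on one line in mice. MDA-MB-231 can grow alike in the fat pads of Rag1-null strains that differ under the skin, while the effect of a host stromal gene can appear only in the fat pad.

Neither site reveals every host effect, so randomize rats within each background to flank or fat pad. Match sex, age, cell preparation and dose, and use a pilot to set timing and group sizes. Test the background-by-site interaction on log volume, and report any null as applying only to that site, dose and time.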